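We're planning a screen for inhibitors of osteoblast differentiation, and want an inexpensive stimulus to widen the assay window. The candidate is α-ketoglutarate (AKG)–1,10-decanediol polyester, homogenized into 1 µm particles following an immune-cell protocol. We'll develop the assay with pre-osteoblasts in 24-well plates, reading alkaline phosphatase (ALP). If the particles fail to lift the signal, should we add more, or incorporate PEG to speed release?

Both options keep a backbone that was selected for another cell type. A degradable backbone turns into small molecules, and what suits one cell may harm another. When a breakdown product opposes the payload, delivering more, or delivering it sooner, supplies the opponent as well.

Your pre-osteoblasts take up these particles readily, and each AKG comes with one decanediol. The particles strongly depress ALP, probably in part because of that diol's toxicity, and PEG only softens the suppression. You could spend weeks adjusting a stimulus that narrows your window, then abandon AKG needlessly.

Replace the diol with one these cells tolerate better. Using 1,8-octanediol turns the effect into stimulation, although the evidence covers just these two diols. Heat equal masses of AKG and octanediol at 120 °C under vacuum for 36 hours. PEG is worthwhile in this polymer: include 6 kDa PEG in the melt at the same mass as AKG, precipitate from methanol into water, and look for about 13% by weight by NMR. Sonicate to make smaller particles and titrate around 20–30 µg per well. Begin screening when ALP and mineralization clearly beat untreated, diol-only and size-matched PLGA wells.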